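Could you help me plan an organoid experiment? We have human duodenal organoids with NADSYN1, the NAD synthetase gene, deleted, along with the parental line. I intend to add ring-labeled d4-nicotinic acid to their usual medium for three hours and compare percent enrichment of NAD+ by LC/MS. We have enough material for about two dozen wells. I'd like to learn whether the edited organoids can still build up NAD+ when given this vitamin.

Give half of each line's wells vehicle, and measure amounts as well as enrichment. Gut tissue without the synthetase can respond to labeled nicotinic acid by gaining unlabeled NAD+, which would leave enrichment low even as the pool grows. That is known from mice, and these controls will tell you whether it applies to human organoids.

1. Harvest treated and vehicle wells together, wash away the medium and extract cold.
2. Using standard curves, quantify NAD+, nicotinic acid riboside (NAR), nicotinamide riboside (NR) and nicotinamide per mg of cellular protein. Include M+0 through M+4 and correct for natural isotopes.
3. For each line, calculate treated minus vehicle means, with confidence intervals, for total, unlabeled and labeled NAD+.

A flat total means no detectable buildup. A mostly labeled gain means that counting labeled NAD+ is adequate. If the gain is mostly unlabeled, increased labeled NAR and unlabeled NR, with nicotinamide still unlabeled, support a swap of the riboside's base, while any other pattern leaves the route open. In every case, answer your question with the change in total NAD+.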